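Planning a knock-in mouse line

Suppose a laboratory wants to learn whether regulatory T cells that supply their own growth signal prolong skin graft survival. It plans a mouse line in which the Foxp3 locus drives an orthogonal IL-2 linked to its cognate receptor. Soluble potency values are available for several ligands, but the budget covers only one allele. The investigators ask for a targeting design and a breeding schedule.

Both depend on first finding a fusion that works. Permanent tethering can invert soluble rankings, so the strongest ligand may barely signal, producing a misleadingly negative graft experiment. Before targeting, cross weak and potent ligands with several linkers in cultured regulatory cells. Withdraw cytokine, include starved and fed controls, and divide the day-five reporter-positive fraction by the day-one fraction. Commit to the pair that enriches best with lasting phospho-STAT5, Bcl-2 expression and division. Evidence for inversion is limited, so a weak ligand must also earn its place in this screen.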